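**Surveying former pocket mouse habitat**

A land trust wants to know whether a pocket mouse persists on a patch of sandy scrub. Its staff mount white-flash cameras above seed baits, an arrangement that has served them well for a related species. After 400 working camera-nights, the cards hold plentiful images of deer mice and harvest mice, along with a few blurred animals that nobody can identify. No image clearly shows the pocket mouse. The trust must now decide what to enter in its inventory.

Entering "absent" assumes that the pocket mouse would have visited the cameras. Neither other rodents nor success with a relative establishes that. Baited cameras can record neighbours freely while detecting a resident only about a tenth as often as box traps do. That figure rests on limited evidence from one marsupial. Findings elsewhere are mixed, and cameras are better for many species, so check your own animal as follows.

1. Obtain records for the same species and setup at occupied sites. This step matters most, because every calculation depends on it. If no records exist, alternate cameras and box traps on the same occupied grids, removing camera bait during trapping.

2. Estimate each method's nightly rate, p, as independent detections divided by working trap-nights. Count photographs as separate events only after a set gap, such as ten minutes.

3. Calculate the chance of at least one detection in n trap-nights as P = 1 − (1 − p)^n. If p were 0.001, the trust's survey would have only about one chance in three of success. Reaching probability C takes ln(1 − C)/ln(1 − p) trap-nights, here about 3,000 for 95%.

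4. Repeat the calculation with the Poisson 95% limits on the event count, and again with ambiguous images included. The formula assumes constant, independent detection, so recaptures, patchiness or a sparser population make it optimistic. Spread effort across sites and sessions.

5. Check whether other animals are filling traps or triggering cameras. Abundant rodents can leave few box traps open, which may make cameras the better choice.

6. State P alongside the non-detection. If it is low, enter the survey as inconclusive, infer neither absence nor scarcity, and recommend the method that detects the pocket mouse better.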